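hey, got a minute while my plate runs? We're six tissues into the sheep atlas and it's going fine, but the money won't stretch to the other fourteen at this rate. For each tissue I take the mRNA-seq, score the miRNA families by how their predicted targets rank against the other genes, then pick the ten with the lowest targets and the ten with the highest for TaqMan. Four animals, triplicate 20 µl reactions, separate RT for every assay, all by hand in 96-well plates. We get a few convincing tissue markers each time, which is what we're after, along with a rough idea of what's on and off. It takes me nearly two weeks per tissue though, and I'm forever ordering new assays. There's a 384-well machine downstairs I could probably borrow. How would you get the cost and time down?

First, drop the ten families with the highest targets, which halves your reactions. Low targets suggest an abundant miRNA, but high ones may just reflect the kinds of genes they are, and are no better a guide to what's off than unshifted ones. Check in your six finished tissues that the markers came from the ten with the lowest targets.

For the other fourteen, I'd price outsourced small RNA-seq, which also gives you on and off directly. With four animals that's 56 libraries, which fit on one run at 5 to 10 million reads each. Get a quote against the halved assay bill and three months of pipetting. If it's too much, sequence one pool per tissue and confirm the best markers in individual animals. Include the first six tissues for comparability, and check your extraction kept small RNAs.

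If you stay with TaqMan, borrow the 384 and run a fixed panel in 5 to 10 µl duplicates with a multichannel. Pool the RT primers, checking against one finished tissue first.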